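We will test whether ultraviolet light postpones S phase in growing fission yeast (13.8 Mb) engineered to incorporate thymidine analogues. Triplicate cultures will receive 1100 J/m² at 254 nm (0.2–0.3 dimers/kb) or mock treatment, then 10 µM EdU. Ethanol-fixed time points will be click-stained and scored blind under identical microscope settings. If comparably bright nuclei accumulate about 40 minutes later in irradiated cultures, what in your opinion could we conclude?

EdU is incorporated wherever DNA is synthesized, and the click reaction attaches a fluorophore to it, so nuclear brightness roughly tracks the amount of new DNA. Both replication and the filling of excision repair patches contribute. This raises the question of whether repair alone could make an irradiated nucleus look as though it had replicated.

The amounts settle it. At 0.2–0.3 dimers per kilobase, a 13.8 Mb genome carries roughly 3,000–4,000 lesions. Replacing about 30 nucleotides at each gives around 80,000–120,000 nucleotides of synthesis, even if every lesion is repaired during labelling. Replicating that genome requires about 28 million nucleotides across the two new strands. Repair would therefore supply roughly 0.3–0.5% of a full replication signal, and only around 1% if the lesion density is counted per strand. It might give a faint signal in a sensitive exposure, but it cannot produce nuclei as bright as the replicating controls at identical settings. Repair also starts soon after irradiation, so any contribution would tend to make labelling appear earlier and could not create the observed lag.

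The bright nuclei can thus be read as cells that have replicated their DNA, and blind scoring of triplicate cultures against mock treatment is a suitable way to compare their timing. Provided the shift is consistent across replicates, you could conclude that this ultraviolet dose postpones bulk S-phase DNA synthesis by about 40 minutes, to the precision of your sampling interval. The timing alone does not identify where in the cycle the cells were held or which checkpoint was involved, but the delay in replication is real.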